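Does a treatment reach every cell it is aimed at? Cultured cells given three premixed plasmids often express only some, for unknown reasons. Counting every cell with one marker as fully equipped therefore understates what a fully equipped cell produces.

Likewise, small tracer injections meant to label the mouse cortical neurons that project to lower brain regions miss the earliest-born group, which is then assigned to the other class. Both errors come from taking coverage for granted.

Exercise.

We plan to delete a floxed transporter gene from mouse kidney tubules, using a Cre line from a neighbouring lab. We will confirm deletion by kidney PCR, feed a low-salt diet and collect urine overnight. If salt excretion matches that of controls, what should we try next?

Solution. A whole-organ result is being credited to cells whose treatment nobody has counted. Missed cells dilute an effect and can also work harder. Undeleted tubule cells correspond to the incomplete transfectants and untraced neurons, and could make the transporter seem dispensable.

In kidney this is only a suspicion, drawn from the gut. There, the constitutive Robine Villin-Cre line can leave LSD1-positive patches that probably keep Lsd1 knockout mice looking healthy, whereas complete deletion with JAX 021504 can bring poor growth and diarrhea. Results differ between labs, so check your own animals. Stain several knockouts for the transporter, and count positive cells in each segment that normally expresses it. If patches remain, validate a fully deleting driver before breeding again.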